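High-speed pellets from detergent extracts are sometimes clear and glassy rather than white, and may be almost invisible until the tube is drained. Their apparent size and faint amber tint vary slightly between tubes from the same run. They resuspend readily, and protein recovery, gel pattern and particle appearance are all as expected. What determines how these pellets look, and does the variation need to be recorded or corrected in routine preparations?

Clear, glassy pellets are normal for detergent extracts, and with recovery, gels and particles all as expected, there is nothing to correct.

A pellet looks white when it contains things that scatter light strongly, such as cell debris, large membrane fragments or aggregated protein. Detergent and the clearing spin remove most of these. The remaining small particles pack into a fairly uniform, hydrated gel that scatters little light and has a refractive index close enough to the buffer's that you may barely see it until the tube is drained. A faint amber tint usually comes from traces of coloured material, such as cytochromes, flavoproteins or components of the medium.

Apparent size depends on how thinly the pellet spreads, how much liquid it holds and how long the tube has drained. Small differences in loading and in the tube surface contribute too. A thicker patch looks more strongly coloured, so identical amounts of material can differ in both size and tint. This makes appearance a poor guide to yield, and your protein measurement is the one to trust.

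You don't need to record the variation between tubes. One line in the protocol, such as "pellet is clear to faintly amber and may be invisible until drained", is enough, and will stop a newcomer from discarding a good prep. Make a note only if there is a distinct change, such as a pellet that turns chalky, becomes stringy or resists resuspension, particularly if recovery or the gel changes with it.

The main practical risk is losing a pellet you can't see. In a fixed-angle rotor, mark the outward-facing side of each tube before spinning, and in a swinging bucket, expect the pellet at the centre of the bottom. Remove the supernatant promptly, keeping the tip away from that spot, then wash your resuspension buffer over it whether or not anything is visible. Otherwise, carry on as you are.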